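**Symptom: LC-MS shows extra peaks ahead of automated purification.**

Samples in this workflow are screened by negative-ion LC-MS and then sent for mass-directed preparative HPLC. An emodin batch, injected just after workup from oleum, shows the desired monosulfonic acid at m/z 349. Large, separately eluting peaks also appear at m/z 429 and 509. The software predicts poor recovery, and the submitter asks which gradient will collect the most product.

**Cause:** The heavier peaks are di- and trisulfonated emodin, and their presence is temporary. Once the oleum has been quenched, sulfonation runs backward. Expect both to be gone after some three hours in acetonitrile/hexane at ambient temperature, with no resistant disulfonated isomer left over. Even a perfect gradient collects only the monosulfonic acid present at injection.

**Remedy:** Take the batch out of the queue and stir all of it in that solvent pair, without first adding base or drying it exhaustively. Analyze fresh aliquots after one hour and three hours, including the upper layer, the lower layer and any precipitate. Inject promptly, because acidic samples may keep changing in the autosampler.

Track each peak against an internal standard. Raw ion counts are not mole fractions, as these compounds ionize differently. The 349 peak should grow while the heavier peaks fade. A growing emodin peak at m/z 269 warns of overshoot. Resubmit once the heavier peaks are absent, and establish the isomer by two-dimensional NMR.

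**Scope:** Only emodin supports this timing, so monitor other substrates individually.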